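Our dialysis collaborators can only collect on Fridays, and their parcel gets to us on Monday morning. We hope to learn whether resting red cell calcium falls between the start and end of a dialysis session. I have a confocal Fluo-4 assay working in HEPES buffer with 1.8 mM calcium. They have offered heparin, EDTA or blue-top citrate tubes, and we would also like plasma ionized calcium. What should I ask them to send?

Supply your own tubes containing citrate-phosphate-dextrose-adenine (CPDA), and have them filled to the line and held near 4°C all weekend without freezing. Add blood from a healthy person to each delivery.

Left warm until Monday, cells in heparin or EDTA burn through their sugar and admit calcium more readily. That artificial rise could bury any dialysis effect. Blue-top citrate provides neither glucose nor adenine. CPDA feeds the cells while chilling conserves their reserves, and the temporary removal of outside calcium seems to matter little.

On Monday, wash and load with both glucose and calcium present. Image after a set equilibration period, chosen from where a time course flattens. Check for cell loss using percent hemolysis = 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. The unit must measure ionized calcium separately on site, because CPDA binds it.

Three days is about the limit, patients' cells may deteriorate sooner, and not every lab finds the same stability. Compare fresh readings with a simulated weekend journey for nearby patients and controls, and proceed only if storage changes them much less than you expect dialysis to.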